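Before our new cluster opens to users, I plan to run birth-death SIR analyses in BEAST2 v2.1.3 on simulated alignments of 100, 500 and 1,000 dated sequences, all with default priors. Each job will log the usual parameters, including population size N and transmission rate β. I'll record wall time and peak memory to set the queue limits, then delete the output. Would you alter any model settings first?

No. The settings become a concern when someone interprets N and β. For idealized simulated epidemics, these defaults overshoot N about fivefold and typically undershoot β about tenfold, convergence notwithstanding. Because labs report mixed results, anyone wanting those numbers should test their setup on known values, and by default use approximate Bayesian computation with a tree-shape kernel.

You are discarding the estimates, and your time and memory readings are valid whatever their accuracy. Submit the jobs with the defaults and set your queue limits from what you measure.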